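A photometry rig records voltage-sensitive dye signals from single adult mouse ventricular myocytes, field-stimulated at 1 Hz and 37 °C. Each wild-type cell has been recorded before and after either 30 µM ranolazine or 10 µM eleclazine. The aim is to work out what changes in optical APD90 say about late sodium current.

The dye follows voltage, which obeys dV/dt = −(outward current − inward current)/C, using current magnitudes and capacitance C. Reducing inward current therefore hastens repolarization, unless the drug also removes enough outward current.

Negligible IKr eliminates only one outward term. Expect ranolazine to prolong APD90 despite inhibiting late current, possibly by blocking other potassium currents. Expect the more selective eleclazine to shorten it, suggesting a basal late current contribution.

Base your inference on eleclazine, calculating 100 × (drug APD90 − baseline APD90)/baseline APD90. Evidence is sparse, so check both directions against time-matched vehicle.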